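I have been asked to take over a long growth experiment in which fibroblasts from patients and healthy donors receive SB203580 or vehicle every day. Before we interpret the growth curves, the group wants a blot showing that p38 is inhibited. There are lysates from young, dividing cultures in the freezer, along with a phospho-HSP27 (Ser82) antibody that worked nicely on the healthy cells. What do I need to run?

Above all, I should blot total MK2 in each strain's vehicle and drug lysates, resolving 45–50 kDa well. MK2 is p38's direct substrate, and its activated form runs as the upper band of a doublet. I want that band present with vehicle and gone with drug, while the lower band stays.

Our HSP27 antibody cannot settle this, because other kinases also reach Ser82. In Rothmund–Thomson fibroblasts, that signal can survive p38 blockade despite falling in normal cells. The evidence is limited, so I'll check whether it follows MK2 in each of our strains.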